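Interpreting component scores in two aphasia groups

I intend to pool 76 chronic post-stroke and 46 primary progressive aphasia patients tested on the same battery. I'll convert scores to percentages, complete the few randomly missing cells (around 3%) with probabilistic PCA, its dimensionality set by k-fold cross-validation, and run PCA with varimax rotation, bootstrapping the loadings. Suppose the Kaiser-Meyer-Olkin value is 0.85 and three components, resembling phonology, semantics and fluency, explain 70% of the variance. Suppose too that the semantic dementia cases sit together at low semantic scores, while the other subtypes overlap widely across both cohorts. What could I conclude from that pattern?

Let's start with what PCA relies on: graded, roughly linearly related scores, with a correlation structure that means something across the sample. We have one battery, 122 patients and a KMO of 0.85, while imputing 3% of randomly missing cells should change little.

The first question is whether pooling two causes of aphasia breaks that assumption. If the cohorts differed mainly in their averages, a component could simply encode aetiology. We would then see stroke and progressive cases separating along it. Instead, most subtypes overlap across cohorts and the components resemble recognisable language abilities, so that is unlikely to dominate. Comparing loadings fitted within each cohort would show how closely the structure is shared.

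We also rely on tests having enough range. A floor on semantic tasks could make the semantic dementia group look tighter than it is, which the raw scores would reveal. However, it would not explain why those patients combine especially poor semantics with relatively preserved performance elsewhere.

We can conclude that much of the variation in these patients is captured by three graded dimensions, interpretable as phonology, semantics and fluency. Semantic dementia has a comparatively distinctive, consistent profile, while the other labels describe overlapping regions of that space, both within and across aetiologies. We should keep the claim to this battery and these components, since differences could remain in the other 30% of the variance, and similar performance does not imply the same pathology or prognosis.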